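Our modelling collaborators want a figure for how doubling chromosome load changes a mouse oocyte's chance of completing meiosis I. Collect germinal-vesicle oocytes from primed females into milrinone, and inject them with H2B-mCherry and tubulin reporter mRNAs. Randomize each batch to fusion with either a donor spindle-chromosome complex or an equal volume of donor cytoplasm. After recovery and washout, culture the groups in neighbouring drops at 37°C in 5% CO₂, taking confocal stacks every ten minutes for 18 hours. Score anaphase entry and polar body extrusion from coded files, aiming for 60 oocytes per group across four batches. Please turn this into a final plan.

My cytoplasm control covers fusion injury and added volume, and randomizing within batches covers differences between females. That leaves the measurement itself, which involves more than a hundred confocal stacks per oocyte. Would I see the same difference if I never filmed them? A shared stress cancels only when both groups are equally sensitive to it, and organizing a second chromosome set could leave an oocyte less able to cope with light or stage conditions. Good control completion wouldn't exclude that. It is only a possibility, but it would put an effect of my microscope into a model of chromosome load.

Polar bodies can be counted at the end, so I'll make unfilmed completion the main outcome. Across four batches, 60 oocytes per group will be injected, randomized and fused as drafted, then left in the incubator for 18 hours after washout. Additional oocytes from both groups in each batch will be filmed to describe anaphase. I'll score extrusion in all of them under code and confirm segregation on spreads. The collaborators get the incubator deficit and its confidence interval, with the filmed deficit labelled separately.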